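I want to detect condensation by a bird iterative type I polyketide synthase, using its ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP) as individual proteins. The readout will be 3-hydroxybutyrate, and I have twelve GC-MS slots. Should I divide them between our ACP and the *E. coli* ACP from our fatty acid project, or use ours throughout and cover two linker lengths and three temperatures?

What matters for your choice is that the enzyme has been taken apart. A contact that works well within a larger structure can become undetectable once that support is gone. Small assemblies of the synaptic protein gephyrin fail to hold their partner collybistin in plain buffer, whereas larger ones succeed, probably through an additional self-contact.

In your case the missing support is the covalent link between carrier and synthase. The second design could therefore fill every slot with a blank and persuade you that the KS is inactive.

An excised ACP can load properly without giving any product with its own competent KS, and changing linkers or temperature may do nothing. The bacterial carrier can give product, possibly because it evolved to find separate partners. This rests on a single bird enzyme, but it is cheap to try.

Take the first option. Use each carrier at 100 µM holo protein with 5 µM KS-AT for three hours at room temperature, and reserve slots for no-KS controls. Establish carrier loading and KS priming by mass spectrometry. Product with only the bacterial ACP clears the KS and implicates your excised carrier. Two blanks leave the question open, and you should then test the intact enzyme in case the KS fragment is at fault.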